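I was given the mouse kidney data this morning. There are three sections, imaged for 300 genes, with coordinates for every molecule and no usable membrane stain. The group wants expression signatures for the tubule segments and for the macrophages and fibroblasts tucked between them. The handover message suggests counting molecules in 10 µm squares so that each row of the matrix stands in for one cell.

I can do this without outlines by running independent component analysis on the squares. But do I need one cell per row? The algorithm unmixes overlapping signals, so a macrophage can share its square with a tubule. What I need is several macrophage genes detected together. At 10 µm I would mostly collect scraps of cells and risk getting components that each describe one gene.

My provisional width is therefore 40 µm. Kidney may have its own lower limit, so I'll also try 10, 20, 30, 60 and 90 µm. Each grid gets a five-transcript minimum, sctransform on all genes and FastICA with 100 components. I'll flip components to make their most extreme weight positive and keep those with kurtosis over 3.

The deciding number is how many genes per component have a standardized loading of |z| ≥ 3. I'll plot the shares with just one such gene and with three or fewer, then stay well above the width where they shoot up. Before handing anything back, I want distinguishable tubule segments and a macrophage component with several sensible markers.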